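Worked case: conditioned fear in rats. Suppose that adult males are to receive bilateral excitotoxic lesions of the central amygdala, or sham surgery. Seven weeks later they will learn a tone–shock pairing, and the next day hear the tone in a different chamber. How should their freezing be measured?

Begin with what is destroyed: a largely inhibitory population, weeks before a test that scores stillness. Networks left without inhibition can develop seizures, and an animal may lie still during or after one.

The central amygdala is mostly GABAergic, so even a nonselective lesion qualifies. Seizure-related stillness would add to the freezing score and could conceal a loss of conditioned fear.

In mice, chronic ablation of these cells can produce epilepsy within one to two months, probably by releasing the posterior basolateral amygdala, and unfamiliar surroundings appear to trigger attacks. In rats this is a suspicion, to be checked with synchronized video and EEG during the test itself. Implant both groups, and record several home-cage days, the transfers, training and testing. Align each motionless bout with the trace, looking for spikes or large discharges followed by flattening. Report seizure incidence, and calculate freezing with and without seizures and their recovery periods.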